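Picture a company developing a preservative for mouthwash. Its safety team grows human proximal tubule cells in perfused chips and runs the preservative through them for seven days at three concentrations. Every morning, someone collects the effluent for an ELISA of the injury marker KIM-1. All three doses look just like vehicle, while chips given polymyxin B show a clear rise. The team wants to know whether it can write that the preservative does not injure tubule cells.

So far, injury is undetermined. Cells must express KIM-1 and actively shed it, and polymyxin B proves only that its own kind of damage triggers this. With another compound, the marker can stay flat at ten times a concentration that kills cells. The evidence is thin, and nobody knows how often this happens, so look inside your own chips.

At every dose, and in both controls, perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C and count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei, with each chip as one replicate. A two-day plate assay can miss this damage.

Next, ask whether the preservative arrived, because plastic can soak it up. Measure parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS.

Extra deaths mean that the marker missed an injury. Write "no detectable injury" only with normal viability and confirmed exposure, preferably across several donors.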